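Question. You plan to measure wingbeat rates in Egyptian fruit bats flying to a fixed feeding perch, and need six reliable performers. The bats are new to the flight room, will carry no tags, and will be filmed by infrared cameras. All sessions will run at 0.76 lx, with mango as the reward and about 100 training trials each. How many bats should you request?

Model answer. Dropout from carrying equipment would normally call for spares, but these bats carry nothing. The estimate depends more on an assumption, that animals can acquire a task under the conditions chosen for measuring it. A beginner often needs information that a practised performer can do without, and withholding it handicaps every recruit alike.

Here that information is probably a view of the room, since sight reaches farther than sonar. Although the evidence is limited, expect few or no bats to qualify in 100 dim trials. Even a generous request could leave you short.

Change the lighting before adding animals, because bats that fail to learn in near darkness may be quite able to reach a familiar perch there. Fix the perch in its final position and train at about 28 lx until each bat lands on 80% of trials on two consecutive days. Request six plus ordinary spares, and measure wingbeats only after each has regained that criterion at 0.76 lx with the layout unchanged.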